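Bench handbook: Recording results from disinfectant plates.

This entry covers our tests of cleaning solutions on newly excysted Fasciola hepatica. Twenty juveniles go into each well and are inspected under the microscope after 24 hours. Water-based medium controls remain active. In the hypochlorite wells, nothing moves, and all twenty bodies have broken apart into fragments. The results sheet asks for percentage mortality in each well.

1. Check whether any motionless juveniles are intact. Intact flukes can survive paralysis for days, even at very high drug doses, and need a viability stain before being counted as dead.
2. Score the hypochlorite-treated juveniles as dead without staining. Their bodies have disintegrated, which establishes death independently of movement.
3. Confirm that the controls are active, so that the deaths can be attributed to treatment.
4. Calculate mortality as usual, using 100 × dead / exposed. Enter 100% for these wells, and note "20 of 20 disintegrated" to record the evidence.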